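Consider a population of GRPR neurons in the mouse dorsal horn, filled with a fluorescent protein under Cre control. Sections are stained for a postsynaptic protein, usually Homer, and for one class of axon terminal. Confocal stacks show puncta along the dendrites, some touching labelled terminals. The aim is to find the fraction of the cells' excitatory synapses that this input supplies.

Let the input make A synapses and all other sources make B. The true fraction is A/(A + B). If the marker detects these with probabilities p and q, the observed total is pA + qB, and the observed fraction is pA/(pA + qB).

The total is right only when both probabilities approach one, and the fraction only when they are equal. On GRPR neurons, Homer is faint or undetectable at many synapses, so the first condition fails and the second is unverified. Bright neighbours reflect detection on other cells, while normal Homer1 mRNA measures neither probability.

The marker must therefore change. Co-inject Cre-dependent PSD95-tagRFP and GFP viruses, wait roughly 18 days, and select puncta on doubly labelled dendrites with the terminal channel hidden. Reveal it and calculate apposed puncta divided by selected puncta. If sampling covered only the input's termination band, multiply by the share of all puncta lying there.

Complete detection remains unproven, and overexpression could change A and B. Verify glutamatergic partners and compare spine density with fill-only tissue.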